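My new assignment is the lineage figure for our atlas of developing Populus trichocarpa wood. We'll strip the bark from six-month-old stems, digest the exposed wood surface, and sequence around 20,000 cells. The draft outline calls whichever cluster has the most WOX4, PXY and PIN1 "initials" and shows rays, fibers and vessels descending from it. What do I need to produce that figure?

The bark is coming off, and debarked P. trichocarpa yields few or no initials. Some cluster will still rank highest for those markers, and it could be ray parenchyma. My figure might then show rays developing backward. The swap has only narrow support and labs report different things, so I'll let our data decide.

Before drawing anything, I'll plot photosynthesis, meristem-initiation and ANT scores for every cluster. If the supposed initials lead only in photosynthesis, they become "putative ray" and lose the root. If they're strong in meristem genes and weak in photosynthesis, they stay in contention, ANT or no ANT. Anything else means subclustering, with no arrows until we have references that include cambium.

I'll also request laser time to try anchoring the labels to dissected rays, fibers and vessels, keeping names where whole-transcriptome correlation and shared enriched genes concur. For the figure, I'll look for separate ray and fusiform origins at the meristem-gene peaks and caption the arrows as proposed. The score plots come first.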